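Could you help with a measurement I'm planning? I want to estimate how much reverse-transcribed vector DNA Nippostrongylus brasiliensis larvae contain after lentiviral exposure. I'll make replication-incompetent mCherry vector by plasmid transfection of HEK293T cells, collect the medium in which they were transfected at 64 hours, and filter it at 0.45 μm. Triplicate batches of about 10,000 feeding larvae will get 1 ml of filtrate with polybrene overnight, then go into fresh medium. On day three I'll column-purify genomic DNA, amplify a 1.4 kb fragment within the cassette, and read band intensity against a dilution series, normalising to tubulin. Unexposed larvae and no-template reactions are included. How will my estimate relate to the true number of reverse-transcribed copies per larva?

Your inoculum is the medium in which the cells were transfected, so it still contains transfer plasmid. That plasmid passes a 0.45 μm filter, copurifies with genomic DNA and gives the same 1.4 kb product as reverse-transcribed vector.

The amounts are far from negligible. One microgram of a 10 kb plasmid is roughly 10¹¹ copies, so even 0.01% carried over gives about 1,000 copies per larva. Feeding larvae will swallow it, polybrene may help it stick to them, and a medium change won't reliably remove it. Neither of your negative controls ever meets plasmid, and tubulin only corrects for worm input.

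Your estimate will therefore probably be too high, possibly by orders of magnitude, and you could get a strong band with no reverse transcription at all.

Change the producer medium after transfection, treat the harvest with Benzonase and wash the larvae thoroughly. Then use qPCR for a junction formed only by reverse transcription, alongside a plasmid backbone assay. Include vector made with inactive reverse transcriptase, and count only the signal above that control.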